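When a reconstituted translation mixture works without one of its kinases, it is easy to call that enzyme unnecessary. In fact, other purified components carry its activity. The remedy includes assaying them separately and dropping a dispensable carrier.

Bacterial mutants can similarly seem fully able to support mosquito larvae when given in large numbers, probably because the inoculum itself delivers nutrients. A small inoculum exposes the defect. Both tests are undermined by a supply that nobody counted.

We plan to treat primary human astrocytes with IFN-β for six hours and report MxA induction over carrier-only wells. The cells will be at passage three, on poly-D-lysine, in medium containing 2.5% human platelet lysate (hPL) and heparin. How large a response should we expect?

The reference wells contain an ingredient of unknown activity. If it provides an equivalent stimulus, the reference rises and the apparent response falls. Here hPL is the candidate carrier, like the impure component or the heavy inoculum. Induction may be smaller than in resting cells, making astrocytes look insensitive, but no figure can be predicted.

In glioblastoma cells, hPL can activate IRF3, IFN-β and MxA. Unlike reducing the inoculum, lowering hPL to 2.5% does not solve the problem, since signalling continues. Check whether astrocytes behave the same way:

1. Split cells into hPL, 10% fetal bovine serum (FBS), and FBS plus heparin.
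2. Allow two or three passages, extending this if baselines drift.
3. Measure unstimulated phospho-STAT1, IFN-β and MxA in three independent cultures, all relative to FBS.
4. Compare responses to added IFN-β. Use FBS if hPL raises the baseline, and keep hPL only if baselines are equally low and responses similar.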